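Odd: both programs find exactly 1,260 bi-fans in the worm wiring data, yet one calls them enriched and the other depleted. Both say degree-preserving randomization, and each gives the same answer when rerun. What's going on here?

The programs are probably testing different statistics or using different null models under the same name. Matching counts suggest that they agree on the network and on what a bi-fan is, and repeatable results argue against sampling noise, provided the seeds differed.

Check the statistic first. Many programs print the count but test concentration, the bi-fans' share of all connected four-node subgraphs. Randomization changes that total too, so 1,260 can be more bi-fans than expected yet a smaller share, or the reverse. See which each manual says it tests.

The other strong suspect is the treatment of reciprocal connections, which are common in worm wiring, especially if gap junctions are entered in both directions. One program may preserve only each neuron's in-degree and out-degree, while the other also preserves its number of mutual partners. The first breaks mutual pairs into extra one-way edges, which can raise the random bi-fan count enough to make the same 1,260 look depleted.

There are three other possibilities worth checking.

- One program may also preserve three-node subgraph counts when testing four-node patterns. That asks whether bi-fans exceed what the triads already explain, so turn it off for the comparison.
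- One may generate self-loops or duplicate edges and then discard them, losing edges around hubs and lowering the expected count. Use edge switching that rejects those moves.
- One may shuffle too little, which can bias the random mean either way and understate the spread. Raise both to 100 switches per edge and compare means and standard deviations across four seeds.

The quickest test is to export about 20 random networks from each and score bi-fans by both count and concentration. If the direction flips on the same networks, the statistic is enough to explain it. Otherwise, compare their edge totals, per-neuron degrees, mutual pairs and triad counts with the real network. Whatever one holds fixed and the other changes is your likely explanation. If they won't export, remove the reciprocal pairs from the input and rerun both as a diagnostic, since agreement then implicates mutual edges. Failing that, rewire the network yourself in igraph to see which program matches a plain in-degree and out-degree null.

For the final analysis, I'd treat chemical synapses separately from gap junctions and use 1,000 random networks that preserve mutual pairs, because reciprocity is a real feature of this wiring. Report the random mean and standard deviation for both statistics under both nulls, and say so if the sign still depends on either choice.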